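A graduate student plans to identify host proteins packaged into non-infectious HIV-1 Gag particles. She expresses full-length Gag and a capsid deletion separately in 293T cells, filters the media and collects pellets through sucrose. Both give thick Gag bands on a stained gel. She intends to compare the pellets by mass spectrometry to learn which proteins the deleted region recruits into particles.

1. Electron microscopy of the producer cells must come first. Why?

Assembly-defective Gag can give a thick pellet band without forming recognizable particles, so the gel cannot establish that mutant particles exist.

2. Which images would justify the planned comparison?

Both constructs should show spherical buds and free shells. If the mutant shows only dense membrane patches, she should also image its pellet.

3. What could go wrong without this check?

She might compare particles with shed membrane, then attribute the protein differences to recruitment when assembly itself had failed.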